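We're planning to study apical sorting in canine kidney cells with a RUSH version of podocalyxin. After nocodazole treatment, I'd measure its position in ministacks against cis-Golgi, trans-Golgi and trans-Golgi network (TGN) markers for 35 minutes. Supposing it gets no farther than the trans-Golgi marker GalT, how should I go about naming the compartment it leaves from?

First lengthen the chase to 60 minutes at 37 °C. In cultured human ministacks, cargo can seem to halt at GalT and still reach the TGN later. That is only a risk in dog cells, and labs report differing outcomes, so test it. Fix at 25, 40, 60 and 90 minutes with cycloheximide, measuring position and residual ER and Golgi fluorescence. Add immuno-EM at 25 and 40 minutes before naming a route.

If substantial podocalyxin passes GalT, don't claim bypass. If it stays after the ER and cis pools drain, test trans-Golgi exit by matched immuno-EM.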